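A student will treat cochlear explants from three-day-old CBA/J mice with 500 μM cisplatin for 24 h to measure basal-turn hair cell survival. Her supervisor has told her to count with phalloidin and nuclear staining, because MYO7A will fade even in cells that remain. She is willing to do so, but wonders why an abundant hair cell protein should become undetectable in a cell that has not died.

**Why does the staining fade?**

The likely reason is that MYO7A is not replaced as it turns over, since cisplatin suppresses protein synthesis in these hair cells within 4 h. Faster degradation or masking of the antibody's epitope could also explain it. The fading itself is established: after a day at 500 μM the signal is barely detectable, yet nearly all hair cells remain. Counting by structure works whichever explanation is right.

**What separates this from cell death?**

The hair cells keep normal nuclei and contain no cleaved caspase-3, and their MYO7A returns almost fully after 24 h without drug. A count of MYO7A-positive cells would score them as lost. At lower doses, up to 250 μM, fading does precede real death, so the dim signal alone cannot tell her which outcome she has. She has to look for the cells themselves.

**How should she measure survival?**

She should set up untreated, treated and 24 h washout groups, each with four or more organs. After fixing for 25 min in 3% formaldehyde, she blocks for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin. She incubates overnight in anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200), gives secondaries (1:100) with 0.25 μM phalloidin for 1–3 h, and adds Hoechst.

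Next she acquires confocal stacks, with a high-gain MYO7A image for residual signal. She uses side views to locate caspase-3, because the supporting cells stain strongly at this concentration and must not be scored as hair cells. The washout group lets her see the staining return and the cells persist.

Her survival figure comes from 100 μm of basal turn per organ. She should include every phalloidin-defined hair cell with an intact nucleus, regardless of MYO7A, and divide the treated mean by the untreated mean.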